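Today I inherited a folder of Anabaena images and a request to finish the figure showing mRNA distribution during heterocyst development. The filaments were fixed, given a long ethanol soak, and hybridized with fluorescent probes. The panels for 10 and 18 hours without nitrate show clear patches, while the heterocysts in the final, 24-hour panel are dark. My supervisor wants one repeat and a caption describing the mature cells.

I can't treat that dark panel as the ending. Signal can reappear in mature heterocysts around 48 hours, probably because their envelopes gradually admit probes again. My repeat will include 30, 38 and 48 hours, since the onset of recovery isn't established. I'll judge maturity from thick envelopes and faded pigment, without presuming that anything bright must be young, and record what fraction of each stage labels. Before captioning the dark cells as switched off, I need a ribosomal RNA probe to check entry and RT-qPCR to check the message.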